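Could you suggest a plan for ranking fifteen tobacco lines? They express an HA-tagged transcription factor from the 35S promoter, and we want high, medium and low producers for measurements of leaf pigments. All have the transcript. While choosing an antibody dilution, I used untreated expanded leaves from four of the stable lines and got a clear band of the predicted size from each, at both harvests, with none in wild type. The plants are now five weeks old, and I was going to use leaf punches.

Go ahead with the punches. Leaf screening misleads when a regulator is transcribed there but degraded too quickly to be seen, which calls for sampling where the native gene peaks and testing living cells with MG132. Your stable plants already give a reproducible, specific band in untreated leaves, and leaves are also where you will measure pigments. You have no need for those extra steps.

1. Punch the same leaf position on all fifteen lines and wild type in one session, using three plants per line if available.
2. Freeze the discs immediately and extract them as you did before.
3. Load equal total protein, and put one shared reference extract on each gel.
4. Probe at your chosen dilution, keep exposures below saturation, and normalize to a total protein stain and the reference.
5. Choose lines that are consistently high, medium or low, ideally two of each.

The ranking describes abundance. Before interpreting pigment differences, confirm that the tagged factor is active, for example by comparing it with an untagged version.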